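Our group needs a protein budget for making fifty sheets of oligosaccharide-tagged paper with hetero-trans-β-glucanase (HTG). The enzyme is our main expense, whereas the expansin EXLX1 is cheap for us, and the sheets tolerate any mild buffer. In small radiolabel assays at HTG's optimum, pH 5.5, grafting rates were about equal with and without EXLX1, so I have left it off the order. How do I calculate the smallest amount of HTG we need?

Hold the order until you have tested EXLX1 at other pH values. Its benefit can disappear at HTG's optimum, so your data cannot yet identify the cheapest recipe.

Using your production paper and a fixed HTG dose, run triplicates with and without EXLX1 at pH 4.5, 5.5, 6.0 and 6.8. Start with 0.4 µg expansin per 20 mg paper in 30 µL. Verify pH in larger mock mixtures, stay within linear incorporation and deduct inactivated-enzyme blanks.

Calculate the ratio and difference of rates at each pH, but budget from absolute rates. Stimulation may peak near 4.5 without the mixture outperforming HTG alone at 5.5. For each condition, let q be moles grafted per microgram of HTG per hour. Then:

HTG needed (µg) = target moles grafted ÷ (q × hours).

This holds only at matching substrate concentrations and within the linear range for dose and time. Add the expansin cost where applicable and choose the cheapest condition. No general enhancement factor is established, so confirm your choice on one full sheet before ordering.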